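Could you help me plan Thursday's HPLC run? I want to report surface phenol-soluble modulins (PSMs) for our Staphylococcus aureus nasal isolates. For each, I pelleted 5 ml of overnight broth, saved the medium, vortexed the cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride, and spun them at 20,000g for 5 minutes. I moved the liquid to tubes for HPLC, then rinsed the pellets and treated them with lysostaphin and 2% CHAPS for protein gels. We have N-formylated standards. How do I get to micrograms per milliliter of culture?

Your extracts are suitable for ordinary calibration. Lysostaphin is a concern when it comes before peptide extraction, because a cleared CHAPS lysate can yield less PSM than a wash of intact cells, possibly through adsorption to released proteins or lipids. You removed the HPLC samples before digesting anything, so the digestion cannot have affected them. Go ahead as follows.

1. Set aside a small, recorded volume of each wash for SDS-PAGE. Run it beside an equal cell equivalent of lysate. The wash should show fewer protein bands.
2. Dry the remaining wash, extract it with 1 ml of 40% acetonitrile, and centrifuge.
3. Dry 800 µl of that supernatant, redissolve it in 300 µl of water, clarify it, and inject 100 µl.
4. Use a polymeric reversed-phase column at 1 ml/min with 0.1% trifluoroacetic acid, and detect at 215 nm. Hold 50% acetonitrile for about 32 minutes, then ramp to 90% over 18 minutes. Keep the hold, since PSMα1 and δ-toxin can otherwise coelute.
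5. Convert each peak area to mass with the matching N-formylated standard.
6. Divide that mass by the culture equivalent injected. With the whole wash, this is 5 ml × 0.8 × 1/3, or 1.33 ml. Multiply that volume by the fraction of wash you kept after taking the gel sample.
7. Analyze the saved medium separately. The surface holds only roughly 10–20% of recovered PSM, and that share may differ among isolates, so a low surface value need not mean low production.

Report the results as extractable surface PSM per milliliter of broth culture. They do not tell you how much was inside the cells. You need neither fresh cultures nor a correction for loss during lysis.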